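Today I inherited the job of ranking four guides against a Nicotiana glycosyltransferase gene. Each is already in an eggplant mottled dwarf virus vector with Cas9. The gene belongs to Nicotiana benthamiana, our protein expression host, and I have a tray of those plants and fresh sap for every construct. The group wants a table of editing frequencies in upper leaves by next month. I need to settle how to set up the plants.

My first question is whether the vector can get into the plant I want to edit. With EMDV, that becomes a problem in cultivated tobacco, which is hard to infect by rubbing. There I would use tobacco as a rootstock and inoculate a healed N. benthamiana scion, since that orientation edits much better than the reverse.

My target here is N. benthamiana itself, and it takes the virus directly from sap. A graft would add handling and a week of healing with no barrier to overcome.

I will therefore inoculate as usual under insect-proof containment. I will rub two leaves per plant, rinse them, and use several plants per guide alongside mock controls. Once systemic symptoms develop, in roughly two weeks, I will sample young leaves of matching age and sequence each target copy. Indel reads divided by total reads will give the ranking.

I can report those frequencies as measured. Discounting them would matter for predicting how many regenerated plants carry edits, but this table concerns the leaves themselves.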